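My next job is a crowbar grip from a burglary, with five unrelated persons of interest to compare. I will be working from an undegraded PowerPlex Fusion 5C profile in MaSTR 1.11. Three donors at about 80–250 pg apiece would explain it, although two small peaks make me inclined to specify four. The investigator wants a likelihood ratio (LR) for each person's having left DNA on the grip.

If my fourth donor doesn't exist, the Simple ("sub-source") column could implicate all five. One surplus contributor puts absent people between about ten thousand and tens of billions there, while their Overall ("sub-sub-source") LRs remain around 1 or lower. So I need Overall.

I can't just retreat to three, because if there are really four, none known, Overall wrongly rejects most minor or equal donors. I can't be certain that comparing counts helps with an unknown sample, but it comes first. I'll run both, report Overall, and flag every conclusion that differs.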